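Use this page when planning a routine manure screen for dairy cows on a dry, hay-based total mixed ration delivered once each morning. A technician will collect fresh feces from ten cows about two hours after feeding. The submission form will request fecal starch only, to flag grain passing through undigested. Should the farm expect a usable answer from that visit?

Yes, expect an adequate screen.

1. Confirm that the request is for starch. Fiber and protein digestibility calculated from an undigested fiber marker can read low 0–4 hours after feeding, which is why those measures call for around-the-clock pooling. Routine starch screening on this kind of ration needs only a convenient grab sample.
2. Collect clean, fresh feces and chill them promptly, because continued fermentation consumes starch.
3. Keep the morning visit, and read the result against the lab's usual starch guidelines.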